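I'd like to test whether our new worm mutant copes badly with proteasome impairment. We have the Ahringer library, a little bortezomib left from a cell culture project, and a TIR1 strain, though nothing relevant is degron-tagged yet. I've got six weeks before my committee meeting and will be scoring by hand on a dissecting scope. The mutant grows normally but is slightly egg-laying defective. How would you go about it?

I'd use diluted feeding RNAi as the main test and save the bortezomib for confirmation. Skip the degron, since making, validating and crossing a tagged strain could consume all six weeks.

In week one, sequence the pbs-5 and rpn-1 clones and pilot them on wild type at 100, 25, 10 and 5 percent, mixed with empty vector bacteria, on plates with 1 mM IPTG. Full strength will probably arrest both strains and hide any difference, so for each clone choose two doses that slow wild types modestly but let most reach adulthood.

In weeks two to four, plate about 50 synchronized L1s on each of three plates per condition, and score blind for the fraction reaching L4 or beyond after 72 hours at 20°C. Do three independent runs, comparing each strain with its own vector control. Scoring development avoids the bagging that would confound adult survival in your mutant. Include diluted dpy-13 RNAi to check that it isn't simply more responsive to RNAi. If both strains arrest together, dilute further or pilot less IPTG, starting at 0.25 mM, before concluding that the mutant copes normally.

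In week five, confirm with bortezomib in 50 µL liquid cultures with food, which uses very little drug. Pilot roughly 1 to 50 µM with matched DMSO, and make this your main assay if RNAi sensitivity differs. That leaves a week for repeats.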